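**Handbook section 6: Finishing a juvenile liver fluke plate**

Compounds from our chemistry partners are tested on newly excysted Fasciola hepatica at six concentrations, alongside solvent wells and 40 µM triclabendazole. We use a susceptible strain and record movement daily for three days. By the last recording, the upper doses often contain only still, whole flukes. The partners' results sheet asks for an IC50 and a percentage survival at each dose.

1. Compare movement with solvent wells from the same day, because control activity changes over time. Label the IC50 "motility inhibition".
2. Keep the plate. Completely still juveniles can live for days at about a thousand times that IC50, so survival needs its own test.
3. Straight after the 72-hour recording, wash three times with phosphate-buffered saline at 37°C to remove the medium.
4. Add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL, which reveal enzyme activity and membrane damage respectively. Incubate for 20 minutes at 37°C in darkness, then image both channels.
5. Confirm that solvent wells are green and triclabendazole wells red, to show that both dyes worked.
6. Count green-only flukes as viable and red-only flukes as dead, listing ambiguous ones separately.
7. Enter 100 × viable / examined, with counts and replicates. Call still, green flukes "immobilised but viable", since recovery remains untested.
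8. For unstained plates, give the number moving and enter survival as "not determined". Claim flukicidal activity only for confirmed deaths.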